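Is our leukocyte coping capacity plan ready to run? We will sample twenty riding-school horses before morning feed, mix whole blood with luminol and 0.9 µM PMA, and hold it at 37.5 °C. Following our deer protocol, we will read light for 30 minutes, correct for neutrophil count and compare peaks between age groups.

**Best answer:** Your stopping time was chosen for another species. A cutoff that suits fast responders makes slow ones look poor, since they haven't finished. Morpholinos, which alter RNA splicing, can seem ineffective in lab-grown retina when checked after the few days that suit flat cultures, although their effect builds for weeks.

Here, each "peak" would just be your last point on a rising curve, too low and confounded with speed.

Deer peak at 10–15 minutes, but horse blood under your conditions peaks at around 50–60, for reasons unknown. Change the plan to readings every 5 minutes for at least 90. That timing rests on limited evidence, so try a few horses first and confirm that their curves turn downward, recording longer if they don't.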